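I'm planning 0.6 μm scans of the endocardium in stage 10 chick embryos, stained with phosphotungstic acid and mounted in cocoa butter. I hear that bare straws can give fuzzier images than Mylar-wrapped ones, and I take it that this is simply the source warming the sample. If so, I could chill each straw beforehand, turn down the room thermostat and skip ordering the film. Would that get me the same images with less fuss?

I should order the film and put three layers of aluminised Mylar around each straw. Together with drift correction, that is the setup known to resolve this layer.

My shortcut treats a probable explanation as the complete one. The wrap probably does reflect radiant heat, but it is also a thin X-ray filter, and that could supply some of the extra signal and sharpness. Cooling provides no filtering. Nor does it block radiation from the source, and a chilled straw would be warming up while I scanned it. If the tissue changed shape, realigning whole images would not rescue it.

So I'll work in this order:

1. I'll take confocal images before CT preparation wherever I need the heart's true shape. Even with the film, I expect shrinkage and collapsed lumens, possibly caused by the staining solution's high osmolarity or some other step.
2. I'll embed the stained embryos in cocoa butter in 4 mm straws and let them settle to the scanner's temperature.
3. I'll apply the three layers, about 120 μm in total, and only then choose the exposure, using 40–60 kV without an internal filter.
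4. I'll run every scan with reference-scan drift correction.
5. Before the main series, I'll give two spares a pair of scans each at fixed settings, with the film on first for one and off first for the other. I'll go mainly by edge sharpness and endocardial signal, because collapse can linger from the earlier scan. If both second scans are worse, cumulative damage may be obscuring a benefit.

That check tells me whether the wrap helps on our machine, and I don't need to settle the mechanism to act on it. I'll leave the thermostat alone and scan wrapped, unless bare straws prove equally good in both orders.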